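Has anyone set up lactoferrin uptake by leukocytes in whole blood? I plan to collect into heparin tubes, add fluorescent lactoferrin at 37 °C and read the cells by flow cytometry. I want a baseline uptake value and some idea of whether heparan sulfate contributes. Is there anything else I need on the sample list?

Heparin can shift a cationic protein's measured uptake in either direction, so your tubes may not give a baseline. In CHO cells at 37 °C, one such protein reads up to five times higher with low-dose, long-chain heparin and is blocked at high doses. Another cationic peptide is inhibited even at low doses. You'll have to check lactoferrin in blood yourself, as a calculated ratio can't settle it.

Try another anticoagulant, such as hirudin, and add heparin to aliquots at 37 °C. Include none, about 25, 8, 3 and 1 lactoferrin molecules per chain, and your usual tube concentration. Keep increasing it if nothing inhibits, then choose an inhibiting dose past any rise as the competitor. Cytometry also counts surface label, so verify any increase by confocal imaging with that label quenched.

For heparan sulfate, compare washed leukocytes with and without heparinases I–III (0.1 U/mL, 1 h, 37 °C), keeping heparin out of both. Draw the blood for that comparison, and for your baseline, into heparin-free tubes.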